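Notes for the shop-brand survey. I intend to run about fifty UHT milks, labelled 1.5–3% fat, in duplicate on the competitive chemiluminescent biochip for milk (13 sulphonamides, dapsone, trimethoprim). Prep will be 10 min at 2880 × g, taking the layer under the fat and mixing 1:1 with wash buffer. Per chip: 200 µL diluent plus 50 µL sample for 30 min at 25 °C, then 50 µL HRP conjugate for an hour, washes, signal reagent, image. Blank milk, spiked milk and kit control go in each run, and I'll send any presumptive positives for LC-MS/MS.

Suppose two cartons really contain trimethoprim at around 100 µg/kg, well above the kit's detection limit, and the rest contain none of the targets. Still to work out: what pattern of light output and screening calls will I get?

Follow a trimethoprim molecule out of one of those two cartons. During the spin, it could leave with the cream, but it is only mildly lipophilic and is largely protonated at milk's pH of about 6.7. With just 1.5–3% fat available, most stays in the layer you collect. Some associates loosely with protein and is released on dilution. Nearly all would have to disappear to hide a concentration well above the detection limit, and neither the spin nor the wait at 25 °C should do that.

On the chip, it has 30 minutes to occupy the trimethoprim antibodies before the HRP conjugate arrives, and it continues competing for the next hour. Could residual fat or proteins altered by UHT treatment interfere? By then the milk has been skimmed and diluted tenfold, becoming twelvefold with conjugate, so the original fat differences are slight. Unbound material is then washed away before the light reaction. A false call would need enough suppression to push a negative past the cutoff, or enough extra signal to cancel strong competition. Small baseline shifts are much more likely, and using UHT milk for your blank and spike will cover those.

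You should therefore see markedly reduced light at the trimethoprim spot in both duplicates of the two contaminated cartons. Their 13 sulphonamide spots and dapsone spot should stay bright, close to blank milk, because trimethoprim is structurally distinct from those targets. The other 48 or so milks should be bright at every analyte spot and screen negative, while the spiked milk and kit control dim at the spots for whatever they contain.

That gives you two presumptive trimethoprim positives for LC-MS/MS, which should confirm roughly 100 µg/kg. The chip may report them as above its calibration range, but that won't alter the screening calls.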